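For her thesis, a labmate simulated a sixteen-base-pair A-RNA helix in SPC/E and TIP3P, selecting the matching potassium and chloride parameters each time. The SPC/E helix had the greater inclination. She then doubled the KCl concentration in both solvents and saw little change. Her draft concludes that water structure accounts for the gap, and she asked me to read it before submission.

Inclination can level off with added salt yet still depend on the ion parameters, which differ between her solvents. SPC/E's potassium tends to contact the major groove and phosphates more, so it probably explains much of her gap. I advised exchanging the ion sets between waters, with boxes and ion totals matched, then comparing central-pair inclination and first-shell K⁺ counts across all four combinations. Should both travel with the ions beyond replicate noise, water deserves only the remaining difference. This expectation has had little testing, so her conclusion should await those runs.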